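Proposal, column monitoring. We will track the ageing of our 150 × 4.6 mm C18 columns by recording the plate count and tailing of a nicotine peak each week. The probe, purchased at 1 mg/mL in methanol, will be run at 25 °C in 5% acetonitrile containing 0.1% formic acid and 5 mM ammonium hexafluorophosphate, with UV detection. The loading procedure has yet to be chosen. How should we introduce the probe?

Review. This test draws its retention from a counterion in short supply, and its probe comes in a liquid quite different from the eluent. Under those circumstances the injection itself may shape the peak, even at volumes that ordinary rules call negligible. A passing upset of the counterion equilibrium has been suggested, as have different conformations of the analyte, but neither is established.

The obvious choice would be 1 µL straight from the ampoule. Any resulting broadening or shoulder would then be blamed on the packing, and you could retire healthy columns or lose a real trend in the scatter.

The paragraph should state that at 5 mM hexafluorophosphate, 1 µL of methanolic nicotine can give distorted peaks of changing shape, despite occupying less than 0.1% of the void volume. Specify a probe prepared in mobile phase. I would also raise the salt to 20 mM in the aqueous component, which would let you inject 1 µL of the purchased solution directly if that is more convenient. If you must keep both the present eluent and the methanol, load only 0.5 µL. Since column brands may differ, establish each baseline by overlaying about six injections with the chosen solvent and volume, and require consistent widths and tailing before weekly monitoring begins.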